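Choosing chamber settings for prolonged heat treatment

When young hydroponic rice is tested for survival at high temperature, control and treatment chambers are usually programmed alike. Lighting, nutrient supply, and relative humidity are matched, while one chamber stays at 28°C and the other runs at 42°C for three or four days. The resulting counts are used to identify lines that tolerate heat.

Matching relative humidity does not match water stress. Calculate vapor pressure deficit as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), using degrees Celsius and percent humidity. At 65%, the controls experience 1.3 kPa and the heated plants 2.9 kPa. Sustained for days, that demand can exceed what submerged roots deliver, and shoots wither. The humidity setting thus governs how strongly the assay selects for water conservation.

Add a second heated treatment close to saturation, include every line in both, and keep reservoirs filled. Survival is likely to rise, because the water saved can matter more than the cooling forgone. Score about ten days after an exposure that kills only some plants. Lines whose superiority fades in humid air probably owe part of it to retaining water, while those still ahead may have further protection.

This expectation has a narrow basis in one heat-sensitive cultivar. Verify it by recording leaf and solution temperatures and following leaf water content for at least 36 hours. It should not be presumed for short shocks, flowering, or field conditions.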